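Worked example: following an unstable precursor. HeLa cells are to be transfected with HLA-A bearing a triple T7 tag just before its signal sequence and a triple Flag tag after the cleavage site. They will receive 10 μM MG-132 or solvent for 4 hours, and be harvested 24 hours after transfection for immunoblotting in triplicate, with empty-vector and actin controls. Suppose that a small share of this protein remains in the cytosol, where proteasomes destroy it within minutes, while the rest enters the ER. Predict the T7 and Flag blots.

The two tags report different populations. On entry into the ER, signal peptidase removes the signal sequence together with T7, leaving Flag on the mature, glycosylated heavy chain. Protein remaining in the cytosol keeps both tags. The released T7 peptide is only a few kilodaltons and would not be confused with full-length precursor.

If this experiment misled despite clean empty-vector and actin controls, the likeliest hidden step would be targeting itself. A triple T7 tag lengthens the region ahead of the hydrophobic core and could reduce ER entry, creating some of the precursor being measured. To change the predicted pattern, though, it would have to divert a large share of the protein. Signal recognition depends mainly on the hydrophobic core, which is intact, and the stated premise is that most molecules enter. The concern therefore applies to estimating how often untagged HLA-A is mistargeted, and does not alter these blots.

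MG-132 could also rescue heavy chains that entered the ER and were later returned for degradation. Those chains have already lost T7, so they could add modestly to the Flag signal, perhaps as a faster, deglycosylated band, but could not produce the T7 precursor band.

The T7 blot should show a faint or undetectable band with solvent and a clear increase with MG-132, because four hours of production now accumulates where only minutes' worth existed before. This band should run in the region of 50 kDa, probably slightly above mature HLA-A, since the retained tag and signal sequence outweigh the missing single glycan. The Flag blot should show a strong mature band in both conditions with little change, possibly joined by a weak precursor band after MG-132. Empty-vector lanes should lack these bands, and actin should be even.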